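An unnoticed gap in nutrition can pass for a defect in the organism or an effect of the treatment.

Corynebacterium glutamicum engineered to make less acid grows poorly in oxygen-limited, urea-free fermentors, so a good producer may be rejected. Urea restores growth, possibly because these vessels dose ammonia in response to acid and so underfeed the mutant.

Mouse pups taken from their mothers and weaned early are light and high in stress hormone when given only recovery gel. On moistened chow they are nearly normal, so what looks like the stress of separation is possibly poor feeding.

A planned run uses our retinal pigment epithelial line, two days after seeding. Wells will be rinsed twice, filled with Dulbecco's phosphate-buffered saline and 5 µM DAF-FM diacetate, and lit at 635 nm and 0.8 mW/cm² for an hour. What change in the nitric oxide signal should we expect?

Like the urea-free broth and the gel, this saline is an incomplete diet. Expect dim shams and no detectable light effect, which could be mistaken for unresponsive cells.

Unlike the pups' hormone rise, this effect needs feeding to appear, and the choice of fuel sets its direction. The signal climbs about 15% with pyruvate but drops about 20% with succinate. These figures rest on one line, and the mechanism is unconfirmed.

1. Include 8 mM sodium pyruvate during exposure at 37°C.
2. Pilot pyruvate, no substrate and any proposed alternative together. Never assume that another fuel, even glucose, is equivalent.
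3. Give each buffer foil-covered shams on the same plate.
4. Report raw fluorescence as well as percent change for each buffer, because low baselines inflate percentages.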